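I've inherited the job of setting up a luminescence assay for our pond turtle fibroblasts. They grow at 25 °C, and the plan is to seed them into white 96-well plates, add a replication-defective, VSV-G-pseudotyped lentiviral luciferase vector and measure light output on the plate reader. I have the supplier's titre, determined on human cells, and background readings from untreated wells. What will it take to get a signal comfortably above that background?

I should put the plates at 37 °C for the night of infection, then bring them back to 25 °C. Leaving them cool feels safer, but this is still a mammalian retroviral vector, and a titre from warm human cells may overstate its performance in a cool incubator. The reader would show only dim wells, and I might wrongly blame the promoter.

I'll work at biosafety level 2, adding vector and 4–8 µg/mL polybrene when the cells cover about 40% of the surface. They get 16 warm hours in humidified 5% CO₂, followed by fresh medium and their normal incubator. I'll read parallel plates on days three and six.

Lentiviral delivery can work with overnight warming, but its advantage over cooler infection is an inference, and I don't know this species' tolerance. My first run will therefore use an EGFP version at 25, 30 and 37 °C, with matched dose and timing, replicate wells, and no-vector wells with and without polybrene. I'll take the setting that leaves the most labelled, dividing cells.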